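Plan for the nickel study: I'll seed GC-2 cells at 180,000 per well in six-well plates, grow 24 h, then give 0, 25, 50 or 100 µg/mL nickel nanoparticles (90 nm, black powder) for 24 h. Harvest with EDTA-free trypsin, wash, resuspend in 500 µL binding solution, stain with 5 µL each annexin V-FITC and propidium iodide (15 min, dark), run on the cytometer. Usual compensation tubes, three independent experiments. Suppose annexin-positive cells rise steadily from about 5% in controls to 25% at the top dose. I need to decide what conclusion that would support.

I picture a GC-2 cell attached to the plastic as dense nickel agglomerates settle onto it. Assuming 2 mL per well, the top dose supplies roughly 20 µg per square centimetre. Over hours it takes up particles, encounters dissolved nickel and oxidative stress, and may begin exposing phosphatidylserine. Then it is trypsinised, spun and left in calcium-containing buffer to stain.

Could that handling create the signal? A particle-laden cell might tear more easily during pelleting, letting annexin reach the inner membrane leaflet. But the 5% control value suggests a gentle harvest, and handling would have to injure an additional fifth of the cells to explain the result. That seems unlikely as the main cause, and cells that remained torn would also admit propidium iodide. Omitting EDTA protects calcium-dependent binding, and fifteen minutes of staining should change little if acquisition follows promptly.

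A cell that died earlier may already be floating and would be lost if I discarded the medium. That would understate the damage without creating a rising trend, so I'd pool the medium with the trypsinised cells.

Finally, some black particles will accompany the cells into the cytometer, raising side scatter and perhaps absorbing light or registering as unstained events. Washing removes most dissolved nickel, though agglomerates can pellet with the cells. These effects would mostly lower the positive percentage, and metallic nickel is unlikely to mimic a bright FITC population. I'd keep high-side-scatter cells in the gate, using an unstained top-dose sample to place it.

I'd conclude that 24 hours of nickel nanoparticle exposure causes dose-dependent GC-2 cell death, with annexin positivity rising about 20 percentage points, or fivefold. Growth of the annexin-positive, PI-negative quadrant would support calling this apoptosis, while double-positive cells should be reported as late apoptotic or necrotic. The result would not identify the pathway or separate the particles' action from that of the nickel they release.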